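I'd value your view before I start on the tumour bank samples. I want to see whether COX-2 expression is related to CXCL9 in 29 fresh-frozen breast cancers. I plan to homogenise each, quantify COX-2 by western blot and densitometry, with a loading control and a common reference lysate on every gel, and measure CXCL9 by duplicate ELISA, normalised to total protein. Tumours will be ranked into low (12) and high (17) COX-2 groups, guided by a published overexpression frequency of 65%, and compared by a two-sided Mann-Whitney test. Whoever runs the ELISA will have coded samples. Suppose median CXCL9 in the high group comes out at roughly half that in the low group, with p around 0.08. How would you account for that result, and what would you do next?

The direction makes biological sense. COX-2 drives prostaglandin E2 production, which can dampen both interferon gamma output from lymphocytes and the CXCL9 response to it. Your reference lysate, protein normalisation and coded samples also give little reason to blame the measurements.

I do wonder about the dividing line, since overexpression frequencies vary between sources. Your 17 of 29 is 59%, and exactly 65% would give 19, so we're talking about two tumours near the boundary. Moving a few could nudge the ratio and the p value, but would be unlikely to reverse a broad trend. Cutoff choice would really mislead if you tried several after seeing CXCL9 and kept the best. Yours is fixed beforehand, so I'd keep it.

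What limits you is precision. Chemokine levels vary widely between tumours, and with 12 against 17, a real twofold difference could easily give p around 0.08. Equally, a rank separation at least that large would arise about 8% of the time with no relationship at all.

I'd therefore report a suggestive inverse association, consistent with prostaglandin suppression of CXCL9 but not statistically significant or evidence of cause. Show all 29 points, both medians, the exact p value and a confidence interval for the difference. Then use the observed spread to size a larger, independent set of tumours, allowing for a true effect smaller than twofold, and repeat the same comparison.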